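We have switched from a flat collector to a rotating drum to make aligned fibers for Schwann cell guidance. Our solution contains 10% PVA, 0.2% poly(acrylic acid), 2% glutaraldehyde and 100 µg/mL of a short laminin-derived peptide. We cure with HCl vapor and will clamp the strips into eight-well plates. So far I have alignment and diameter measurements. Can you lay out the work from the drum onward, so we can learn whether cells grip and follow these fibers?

Make 1 M NaOH the first liquid your cured strips touch, and leave them in it for 12 hours. This keeps the blended peptide in place without a coupling step. Aligning the fibers gives no protection against leaching. If you begin with water or medium, the peptide escapes over about a day and adhesion falls to that of plain PVA. Neither extra peptide nor a 1 M HCl soak fixes this.

1. Spin peptide-containing, peptide-free and fluorescent-peptide batches. Cure each promptly in HCl vapor for two minutes and store under vacuum. Do not wet the strips to release them from the drum.
2. Immerse them dry in the NaOH at room temperature for the full 12 hours. Wear eye and skin protection, as it is corrosive. Diameter and pore size should be preserved, but recheck alignment.
3. Wash in culture medium until the pH remains that of fresh medium. Any aldehyde quench must also come after the base. Test membrane extracts for cytotoxicity.
4. Clamp the strips in the wells and give them 12 hours of ultraviolet light.
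5. Condition them in medium for 6 hours at 37 °C.
6. Add 30,000 to 100,000 cells in 500 µL per well.
7. After a few hours, shake at 50 rpm for 10 minutes and count attached and floating cells against the base-treated blanks. Without shaking, roughly four in five cells cling even to plain PVA. Image parallel wells for spreading and orientation over two days.
8. Soak separate dry fluorescent strips in water or NaOH for 24 hours, reading both strip and liquid. Move the base-treated strips into water for another day, when little should emerge. Use pH-matched standards and a dye-only alkali control.

These conditions rest on one formulation and one base concentration. The mechanism is unknown and retention over weeks is unproven, so extend the fluorescence check before attempting longer cultures.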